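Seeing extra sequencing coverage over a gene's exons alone, a hurried analyst would declare an intronless copy. Yet a complete duplicate gives the same picture if its introns have changed too much for short reads to align. Long reads can reveal the overlooked DNA.

Sugar analysts face a similar trap when they score terminal galactose by whether an enzyme removes it. In zebrafish eggs, galactose attached to another galactose resists the customary bovine enzyme and goes unscored, although ordinary controls work. Each method needs a local feature that some real targets lack.

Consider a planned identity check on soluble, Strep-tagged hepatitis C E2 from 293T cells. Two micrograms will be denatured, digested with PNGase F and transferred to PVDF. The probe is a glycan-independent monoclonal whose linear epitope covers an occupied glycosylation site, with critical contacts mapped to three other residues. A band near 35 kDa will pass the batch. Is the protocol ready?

The preparation edits the region on which recognition depends, and an edited target may no longer register. Like the divergent intron or the unusually attached galactose, digested E2 could be present but unreported, and a sound batch would fail. Here, however, we create the variant ourselves, so an undigested aliquot offers a way out.

An epitope spanning a glycosylation site warns of a blank PNGase F lane, whatever the contact map says. This is known for one glycan-independent E2 antibody, possibly because digestion replaces asparagine with negatively charged aspartate. Revise the protocol to establish identity on untreated E2, adding an EndoH lane, which may also stay detectable. Judge the PNGase F digest by a Strep-tag blot and Coomassie staining, and run the enzyme alone, because it too migrates near 35 kDa.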